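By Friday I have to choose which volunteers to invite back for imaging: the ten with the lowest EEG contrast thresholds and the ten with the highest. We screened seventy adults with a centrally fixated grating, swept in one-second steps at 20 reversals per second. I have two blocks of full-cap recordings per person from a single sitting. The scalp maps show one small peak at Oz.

Most people would take the average reference, extract thresholds and sort the list. But extremes collect measurement error, and I could end up inviting people for their background EEG. That reference barely touches noise shared across posterior sites, and it can import distant muscle activity.

Since the peak is narrow, I'll repair bad channels and use the mean of Oz, O1, O2, POz and Iz as my reference. This near-Laplacian loses microvolts but can shed proportionally more noise, which should steady the ranking.

For each step, I'll average the trial waveforms and express the 20 Hz amplitude as a z-score against six bins per side, omitting the adjacent pair. Each person's electrode will be the one with the top mean z in the stronger half. Descending in contrast, their threshold is the last nonsignificant step preceded by at least three out of four above 2.33.

Before sending invitations, I'll compare missing thresholds and between-block ICC(3,1) for the two references. Even a stable ranking might not hold on another day, or identify who actually sees best.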